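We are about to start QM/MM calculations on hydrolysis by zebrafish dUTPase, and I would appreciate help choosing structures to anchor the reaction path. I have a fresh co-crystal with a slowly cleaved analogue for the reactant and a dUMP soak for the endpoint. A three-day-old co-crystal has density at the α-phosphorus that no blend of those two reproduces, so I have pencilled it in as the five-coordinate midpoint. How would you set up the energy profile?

Settle the endpoint first, because your midpoint depends on it. Supplied dUMP can bind in a relaxed orientation, whereas dUMP made in the lattice can stay as inversion left it, even lacking ordered metal and leaving group. Its new oxygen could be your fifth ligand.

Leave matching analogue co-crystals unreplenished until omit maps show just the monophosphate. Build it without a template and retry the blend. If it fits and the three-day leaving group is correspondingly weak, drop the midpoint and end the chemical step at this pose. Only one enzyme provides precedent, so verify that your two product poses differ.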